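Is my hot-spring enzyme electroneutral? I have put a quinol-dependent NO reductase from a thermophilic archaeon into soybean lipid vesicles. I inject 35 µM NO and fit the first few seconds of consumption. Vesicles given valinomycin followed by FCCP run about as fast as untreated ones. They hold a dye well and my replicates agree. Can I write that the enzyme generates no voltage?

Not yet. Valinomycin can slow a quinol-dependent reductase directly, hiding the acceleration you are looking for, and following it with FCCP leaves the inhibitor in place. Assay your enzyme in detergent with each compound, both together, and solvent only. Pick a protonophore that leaves that activity unchanged, and use it by itself on fresh vesicles.

Also abandon those early fits, because 35 µM NO may inhibit uncoupled vesicles more than coupled ones. Let separate traces run out, then divide the uncoupled slope by the coupled slope where each passes the same low concentration, say 7 µM.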